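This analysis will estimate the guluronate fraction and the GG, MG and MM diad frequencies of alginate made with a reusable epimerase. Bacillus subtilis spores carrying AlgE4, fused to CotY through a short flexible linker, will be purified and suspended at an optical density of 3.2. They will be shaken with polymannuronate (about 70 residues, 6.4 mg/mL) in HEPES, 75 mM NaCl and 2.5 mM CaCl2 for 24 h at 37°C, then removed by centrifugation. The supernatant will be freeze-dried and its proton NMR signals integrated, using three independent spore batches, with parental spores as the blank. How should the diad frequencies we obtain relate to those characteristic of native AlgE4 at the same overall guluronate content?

Let's start with what sets the pattern. AlgE4 slides along mannuronan and epimerizes every second residue, because successive sugars face opposite ways. That gives alternating MG stretches and very little GG, and it is a property of the binding groove.

Could tethering interfere with that sliding? Our 70-residue chain is roughly 30 to 35 nm long and diffuses its own length in microseconds, while each catalytic step takes something like a tenth of a second. The chain can easily move through a stationary enzyme. Even if crowding shortened the runs, we would mainly get more, shorter alternating stretches. Changing the diads at a fixed G content requires making adjacent G residues, and a tether gives us no obvious route to that.

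Next we check whether anything runs out. We have roughly 32 mM sugar residues and perhaps 3 × 10⁸ spores/mL. Guessing 1,000 to 10,000 enzymes per spore gives 0.5 to 5 nM, which at about ten turnovers per second converts roughly 0.4 to 4 mM in a day. Conversion may therefore be partial, but we are comparing at matched G content, and we are unlikely to reach the exhaustive conditions under which AlgE4 adds some GG.

Could calcium pull G-rich chains into the pellet and bias the supernatant? We have only about one calcium per thirteen residues, competing with 75 mM sodium, and short alternating chains associate weakly without G blocks. Selective loss should be small.

So we should obtain essentially the native AlgE4 diad frequencies at the same guluronate fraction. GG should be near zero, MG and GM should each approximately equal the G fraction, and MM should be about one minus twice that fraction. At 20% G, for example, we expect about 0.20 each for MG and GM and 0.60 for MM, while the parental blank remains polymannuronate.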